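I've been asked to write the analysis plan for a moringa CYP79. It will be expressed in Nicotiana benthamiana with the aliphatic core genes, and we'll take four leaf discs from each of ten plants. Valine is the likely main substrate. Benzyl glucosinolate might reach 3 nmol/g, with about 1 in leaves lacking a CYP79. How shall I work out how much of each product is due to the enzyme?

I'm being asked to divide a total between two sources, one of which I can only measure when the other is absent. That measurement carries over only if the sources ignore each other, and inside one cell they may well not.

The two here are the moringa enzyme and, presumably, the leaf's own oxime supply. Strong CYP79s can push host-derived glucosinolates below detection. Competition is a reasonable guess at why, but no more. So taking 1 from 3 could understate the benzyl contribution by a third, and a fainter activity could vanish altogether. An abundant valine product would hardly be affected.

Since I can't count on the background staying put, the main table will hold unsubtracted values and detection limits. Beside them will go the no-CYP79 control and, for the benzyl question, CYP79D2, which uses valine and isoleucine. Downstream genes and each strain's dose will be identical throughout.

Where an attributed amount is needed, I'll give a range from the candidate mean minus the no-CYP79 mean, floored at zero, up to the whole candidate mean. That would be 2 to 3 nmol/g here, before sampling error and assuming that the enzyme doesn't raise host production. I'll label these as results with the aliphatic set, and repeat with the aromatic set before ranking substrates.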